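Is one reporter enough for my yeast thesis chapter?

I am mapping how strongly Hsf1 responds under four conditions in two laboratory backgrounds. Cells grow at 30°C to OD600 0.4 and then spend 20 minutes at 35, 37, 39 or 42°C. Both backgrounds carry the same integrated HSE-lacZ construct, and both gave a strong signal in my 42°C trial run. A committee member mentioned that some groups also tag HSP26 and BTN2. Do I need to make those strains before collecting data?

Most people would simply run the series with the lacZ strains they have, and for your experiment that is right.

Your committee member's suggestion matters when a reporter checked with heat is used to judge other stresses. HSE-lacZ can respond to peroxide while giving little sign of glucose starvation. Hsp26-GFP and Btn2-GFP can catch starvation and largely miss peroxide. Screen with one type, insist on confirmation by the other, and both responses may vanish from your results. In that setting you build both and establish which works for each stress. The evidence is slim and other groups' findings are mixed, so verify it with a wild-type pilot if you ever branch out.

Your four conditions, however, are all heat treatments of exponential cells, and you have already shown that the construct reports heat in both backgrounds. Go ahead as follows.

1. Start several independent cultures of each background, and keep them between OD600 0.2 and 0.8. Overgrown cultures induce less well, which could masquerade as a strain difference.
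2. At your chosen density, divide each into five equal portions in identical vessels.
3. Put four at the test temperatures for 20 minutes, and move the fifth to a 30°C bath as the mock.
4. Harvest them all on the same schedule, and measure β-galactosidase activity per milligram of protein within the assay's linear range.
5. Divide each heated value by the mock from the same culture.
6. Plot fold induction against temperature for each background, showing the individual replicates and reporting basal activities alongside.
7. To establish that the signal depends on Hsf1, include a version of the construct with mutated HSEs.

If the mildest shift leaves the signal flat, describe it as no activation detected at that temperature and time. You can start collecting data without the tagged strains.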